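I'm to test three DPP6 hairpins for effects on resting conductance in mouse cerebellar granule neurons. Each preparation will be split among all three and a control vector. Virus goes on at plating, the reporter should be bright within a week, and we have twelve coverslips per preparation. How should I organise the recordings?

Variation between preparations is the obvious worry, but splitting each one covers it.

What concerns me is that I'll be sorting candidates into passes and failures while the cells are still developing. Any early cutoff lumps slow successes with true failures. Some rats dropped from nicotine training as non-learners would come to prefer the drug lever in later, more demanding sessions.

If brightness sets my cutoff, I'll underestimate the hairpins and may discard a good one. Granule neurons remain electrically unsettled at days 8–10, and DPP6 knockdown changes conductance far more at two weeks, probably because they have matured. Age-matched controls can't supply the missing effect.

I'll therefore book days 14–18 from plating and interleave all four groups. First I'll confirm strong repetitive firing and steady resting potential and input resistance in controls. If I need more cells, I'll add preparations.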